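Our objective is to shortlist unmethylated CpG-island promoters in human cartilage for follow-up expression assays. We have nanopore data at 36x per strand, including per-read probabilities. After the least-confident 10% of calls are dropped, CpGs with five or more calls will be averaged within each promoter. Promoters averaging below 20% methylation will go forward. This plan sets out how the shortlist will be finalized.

Before averaging, we will count what filtering removed. Failures cluster at particular CpGs, so roughly a tenth of island sites may disappear despite high mean depth. These appear to be mostly unmethylated, which could lift true candidates above our cutoff.

For each genomic context and promoter, we will divide the number of sites with at least five calls before filtering, but fewer afterward, by all its sites. Evidence for the size and direction of this loss is limited, so affected promoters will be checked by bisulfite or another caller before rejection.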